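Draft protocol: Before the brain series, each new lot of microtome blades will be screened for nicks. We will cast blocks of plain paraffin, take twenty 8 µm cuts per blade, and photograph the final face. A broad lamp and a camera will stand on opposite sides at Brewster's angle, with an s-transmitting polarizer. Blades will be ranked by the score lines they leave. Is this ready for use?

Comments: This lighting strongly favors the finish of a surface, which is a drawback when some weaker signal has to be seen alongside it. With embedded brain, the wax reflection probably swamps the tissue's contribution, and the lamp has to be shifted a few degrees to bring out gray and white matter.

These blocks contain no tissue, so there is no anatomy to mask. The knife lines that exact alignment makes so prominent are the very thing being scored. Run it as drafted:

1. Set lamp and camera about 57° from the normal, with the polarizer passing s-polarized light.
2. Take the twenty cuts and photograph the face, using the same exposure throughout.
3. Count the score lines and rank the blades.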